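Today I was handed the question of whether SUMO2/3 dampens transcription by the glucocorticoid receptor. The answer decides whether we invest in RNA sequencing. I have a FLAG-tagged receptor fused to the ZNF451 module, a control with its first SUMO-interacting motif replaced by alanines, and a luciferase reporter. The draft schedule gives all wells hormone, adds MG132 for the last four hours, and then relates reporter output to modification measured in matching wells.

My recommendation depends on comparing a well-modified receptor with one whose module does nothing. This schedule could narrow that contrast from both ends. MG132 can reduce module-driven modification, probably by tying up SUMO2/3 on other proteins. Meanwhile, the single mutant may keep enough activity to repress transcription. I could wrongly conclude that SUMO has no effect.

So I will omit MG132 and mutate both motifs. Then the work goes as follows.

1. I will express the intact fusion, double mutant, unfused receptor and a noncleavable linear receptor-SUMO2 standard for 24 to 48 hours, with identical hormone treatment.
2. A parallel well gets 5 µM ML792 for four hours, which should remove genuine conjugates.
3. I will lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide.
4. Since whole lysates can conceal modification, I will immunoprecipitate FLAG before blotting for FLAG and SUMO2/3.
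5. R is SUMO2/3 signal over FLAG signal. Sample R over standard R approximates the modified fraction, with an upward bias from multiple SUMOs.
6. Once the intact fusion clearly exceeds the double mutant in R, I will compare their normalized luciferase output. Lower output from the intact fusion would support sequencing.

The MG132 effect rests on little evidence and labs differ, so I should check degradation separately. I will compare vehicle, MG132, cycloheximide at 30 µg/mL started 30 minutes earlier, and both drugs. I need R, total fusion, ubiquitin conjugates and free SUMO2/3, on a gel that retains small proteins. If R and free SUMO drop while total fusion holds, I will suspect depletion, after checking the pellet for insoluble conjugates. MG132 earns a place only if it demonstrably raises the signal.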